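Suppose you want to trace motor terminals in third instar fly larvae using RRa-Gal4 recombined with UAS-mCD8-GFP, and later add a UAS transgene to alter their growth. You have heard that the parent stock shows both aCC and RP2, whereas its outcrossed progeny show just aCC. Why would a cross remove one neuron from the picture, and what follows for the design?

Most people would first cross the stock to their transgene and take GFP as the map of where it acts. Follow the signal from its source to see what that assumes.

1. A homozygous parent passes on one driver-GFP chromosome, so the cross halves driver and reporter together.
2. A neuron is visible only if Gal4 and the reporter jointly produce enough GFP. In third instars, aCC is visible with one copy, while RP2 generally takes two.
3. Because both doses changed, the image cannot tell you which mattered. One copy probably gives RP2 too little Gal4, but a second reporter may merely lift faint GFP into view.
4. A dark RP2 may thus be barely targeted, or may still express your transgene. It may also have been affected earlier, since the driver reaches it in late embryos and first instars.

Results differ between labs, so count labeled RP2 terminals in both genotypes, reared and imaged alike. Then outcross for aCC and double the whole chromosome to see RP2. To alter RP2, verify that the transgene acts there, and if it doesn't, try two driver copies and verify again.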